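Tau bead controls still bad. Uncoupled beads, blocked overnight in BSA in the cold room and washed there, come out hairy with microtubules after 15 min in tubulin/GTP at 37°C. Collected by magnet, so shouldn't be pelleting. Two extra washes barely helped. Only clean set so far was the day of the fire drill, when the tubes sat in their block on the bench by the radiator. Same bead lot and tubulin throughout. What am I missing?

My best bet is that the radiator improved your block. A surface blocked only in the cold can still catch microtubules at 37°C, possibly because warming exposes unblocked sites. Extra washes or warming in plain buffer wouldn't cover those sites. Try an additional hour in 1% BSA at 37°C, wash warm, and keep 1 mg/ml BSA in the reaction. Add protease inhibitors to the warm block for all beads, since tau is easily degraded.

That assumes the drill came before you added tubulin. If it came afterwards, the tubes may have been too cool to grow or keep microtubules, or sat long enough to run down the GTP, making that set falsely clean. Check your notes for the timing.

Warm blocking may not help on every surface, so split one batch of cold-blocked beads and give half the extra hour warm and half cold. Bring both to 37°C just before adding tubulin, and run tau beads alongside. Clean blanks with hairy tau beads mean you've fixed it.

If both blanks stay hairy, try 1 mg/ml casein or 10% goat serum for the warm block, clear tubulin aggregates at about 100,000 g for ten minutes at 4°C, and lower the tubulin until only tau beads grow microtubules. If these are activated beads, make sure the uncoupled ones get quenched too.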